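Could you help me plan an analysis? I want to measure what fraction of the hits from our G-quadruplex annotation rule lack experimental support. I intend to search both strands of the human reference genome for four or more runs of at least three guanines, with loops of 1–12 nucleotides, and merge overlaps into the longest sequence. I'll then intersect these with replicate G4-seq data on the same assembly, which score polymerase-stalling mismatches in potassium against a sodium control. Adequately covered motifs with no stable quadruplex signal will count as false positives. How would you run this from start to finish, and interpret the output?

I start from what G4-seq senses: a polymerase stalls on a folded template, and base calls deteriorate downstream. A motif that never folds should read similarly in both salts.

Could a real quadruplex look the same? Sodium permits some folding, but potassium usually stabilises it much more, so I expect cancellation to affect a minority, recognisable by poor sodium reads. Weak quadruplexes may also let the polymerase through, which is acceptable when the criterion is stable signal. Conversely, a neighbour's stall could lend false support, so I would check isolated motifs separately.

I would search both strands, merge within each strand, and match each motif to reads that use its G-rich strand as template. I would fix coverage requirements in both salts and set aside poorly mapped loci. Next I would take the maximum mismatch score across each motif and roughly 50 flanking bases, with a threshold set from motif-free regions of similar GC content. Motifs would be supported, unsupported in both replicates, or ambiguous.

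I would report unsupported motifs divided by adequately covered motifs, alongside ambiguous and excluded counts, split by loop length and across thresholds. I expect long loops to fail most often. That is your rule's false-positive fraction for stable quadruplexes under these assay conditions, without establishing what folds in cells.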